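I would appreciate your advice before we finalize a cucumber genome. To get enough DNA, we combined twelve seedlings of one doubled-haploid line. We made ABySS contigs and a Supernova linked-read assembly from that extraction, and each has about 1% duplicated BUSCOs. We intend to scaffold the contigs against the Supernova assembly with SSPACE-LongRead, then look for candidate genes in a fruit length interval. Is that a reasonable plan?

A guide assembly can pass on extra allelic copies only if it contains them. That happens when heterozygous material is assembled with both haplotypes written out, as in a megabubbles export, and mixing genetically different individuals probably adds to it. Such a guide can leave a large share of genes falsely duplicated even when the contigs were clean.

Your seedlings belong to one doubled-haploid line, so they are essentially homozygous and identical to each other. Twelve of them still supply one haplotype, which fits the low duplication in both assemblies. Your plan is reasonable, and you need neither a new single-plant library nor a purging step.

Run SSPACE-LongRead as intended and record the usual length, N50, gap and BUSCO statistics. Map the reads back to look for poorly supported joins. Next, place the markers flanking your fruit length interval and confirm that their order agrees with your genetic map. Then annotate the region and draw up your candidate list, noting any gaps that might hide a gene.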